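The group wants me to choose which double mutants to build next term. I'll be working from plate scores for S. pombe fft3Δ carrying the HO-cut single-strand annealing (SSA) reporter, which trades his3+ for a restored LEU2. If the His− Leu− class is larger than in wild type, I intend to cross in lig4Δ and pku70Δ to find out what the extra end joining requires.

The whole case for these crosses is fft3Δ colonies failing to grow without leucine. Most or all such double negatives have the SSA product, so there may be no extra end joining to dissect.

First I'll streak out 10–20 from each strain's nonselective plate and sequence the marker and break site beside parental and Leu+ DNA. Restored LEU2 with the intervening segment lost goes under SSA, and a blank PCR stays unassigned. I'm holding the crosses until I see end-joining junctions that justify them.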